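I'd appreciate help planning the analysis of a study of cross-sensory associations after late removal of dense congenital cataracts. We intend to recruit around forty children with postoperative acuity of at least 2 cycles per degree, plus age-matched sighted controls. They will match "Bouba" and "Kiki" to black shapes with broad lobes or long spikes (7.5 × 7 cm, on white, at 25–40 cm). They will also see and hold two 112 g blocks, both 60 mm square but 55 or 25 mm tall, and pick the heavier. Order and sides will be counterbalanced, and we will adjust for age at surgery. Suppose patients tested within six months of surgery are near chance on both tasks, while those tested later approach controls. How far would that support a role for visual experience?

Both tasks rely on coarse visual features. Bouba–Kiki matching requires telling lobes from spikes, and the size–weight illusion requires noticing that one block is smaller, which normally makes it feel heavier. At your distances, the shapes span roughly 11–17 degrees and the blocks differ in height by roughly 4–7 degrees. An acuity of 2 cycles per degree resolves stripes about a quarter of a degree wide.

Could the later patients simply be seeing more sharply? That would require the early group to be unable to distinguish the stimuli. Spike tips may look softened, but the defining differences are many times larger than your poorest participant's resolution limit, so improving acuity is an unlikely explanation.

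Your pattern would therefore give good support, with the usual limits of a cross-sectional comparison, to these associations developing with visual experience, even when sight arrives late. Model rounded-Bouba, spiky-Kiki and smaller-is-heavier choices by logistic regression on time since surgery, adjusting for age at surgery and accounting for repeated trials within each child.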